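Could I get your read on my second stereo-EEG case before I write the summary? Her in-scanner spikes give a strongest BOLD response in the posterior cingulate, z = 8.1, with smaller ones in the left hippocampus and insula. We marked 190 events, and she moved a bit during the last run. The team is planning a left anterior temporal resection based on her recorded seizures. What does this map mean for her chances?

This map alone shouldn't change her expected outcome. Check the sign first, because my best bet is that the posterior cingulate response is a deactivation.

- If negative, it probably reflects default mode suppression, which is common with temporal spikes. A positive left hippocampal response would then support the plan.
- If positive, rerun without the last run and censor high-motion volumes, since movement can produce false peaks.
- If it stays positive across runs, it could be propagation or a cingulate source mimicking temporal epilepsy. Raise this before surgery, checking whether the cingulate and insula were sampled and involved at seizure onset.

If surgery would spare a positive maximum but remove hippocampal activation, report the map as indeterminate, since electrode signal loss can weaken the important cluster. This may not hold everywhere, so check whether that cluster borders contacts and survives other thresholds.

Roughly 60 to 70 percent of well-selected patients are seizure-free at one to two years, fewer with normal MRI. Base her estimate on her seizures and structural imaging.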